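A DNA-nicking enzyme sent to a reporter gene can lower its protein while the messenger RNA holds steady and no edit is written. The mechanism is unknown. I read that this makes prime editing look too efficient beside a non-targeting guide. The informative control keeps the enzyme and guide, removing only the ability to write.

What I take from this is that a good control disables one feature and leaves the machinery in place.

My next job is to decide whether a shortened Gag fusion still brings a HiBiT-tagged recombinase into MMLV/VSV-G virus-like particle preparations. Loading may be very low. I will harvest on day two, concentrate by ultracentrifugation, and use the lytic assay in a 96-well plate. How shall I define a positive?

I am trying to isolate one small feature of a large assembly. If my negative lacks the assembly, whatever it does unaided will pass for the feature's activity. My tag matches the writing activity, and my particles match the enzyme sitting on the gene.

The analogy only tells me where to look, but it is known that untagged MMLV/VSV-G particles give lytic signal while buffer and untransfected medium read almost nothing. Against those, I could accept a fusion that loads nothing. The editing case has sequencing as an independent measure; my nearest equivalent is a blot.

I'll make the same fusion without HiBiT, in three independent preparations spun identically. I'll measure p30 capsid and compare buffer-corrected signals at equal particle input, on one plate. A positive must exceed the untagged mean by three standard deviations, and I'll confirm any narrow pass by immunoblotting for the recombinase.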